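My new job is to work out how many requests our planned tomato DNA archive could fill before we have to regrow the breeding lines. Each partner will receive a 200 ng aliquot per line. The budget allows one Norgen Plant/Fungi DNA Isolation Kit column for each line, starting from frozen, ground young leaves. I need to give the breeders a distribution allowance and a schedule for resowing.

Both answers depend on yield per column, so I should settle the lysis before doing any arithmetic. If I plan around the kit's 65°C step, I will give up about a third of the aliquots we could have. Young tomato leaves yield about half as much again when lysed at room temperature, as do melon and watermelon. For squash the factor is about three.

I will change only that incubation, then measure each extract fluorometrically. The number of requests a line can fill is its concentration in ng/µL times its remaining volume in µL, minus our reserve in ng, all divided by 200 and rounded down. Dividing that by expected annual requests tells me when to resow. I will promise aliquots from measured yields, since the gain is approximate.

This won't become a rule for the whole lab. Grasses and DNeasy preps keep their heat, and other crops, tissues or kits need a split-sample check first. For the tomatoes, I am specifying 10 minutes at about 25°C.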